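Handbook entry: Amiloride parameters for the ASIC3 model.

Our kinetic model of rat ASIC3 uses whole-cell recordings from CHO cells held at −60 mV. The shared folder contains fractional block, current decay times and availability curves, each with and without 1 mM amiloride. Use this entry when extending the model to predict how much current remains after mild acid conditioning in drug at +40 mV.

1. Record steady-state desensitization with and without amiloride at both voltages, matching solutions. Its midpoint shift nearly vanishes at positive voltage as pore block weakens, so reusing the negative-voltage shift can overestimate it about fivefold.
2. Condition for at least 20 seconds, then test at pH 6 without drug to limit direct block. Enter each voltage's control-minus-drug midpoint.
3. Measure decay and activation separately across voltage, because those drug effects persist.
4. Do not assume voltage independence because an extracellular mutation removes the shift. The mutation may disturb gating while sparing binding.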